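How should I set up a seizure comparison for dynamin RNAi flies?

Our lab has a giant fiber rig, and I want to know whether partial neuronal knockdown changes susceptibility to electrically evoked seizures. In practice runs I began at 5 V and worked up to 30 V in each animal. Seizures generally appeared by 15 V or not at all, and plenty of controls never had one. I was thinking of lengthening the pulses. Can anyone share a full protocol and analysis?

Before lengthening the pulses, try starting fresh flies at 20 V. Trains too weak to cause a seizure can apparently prevent later ones, even with five-minute rests. Because genotypes differ in this, a single ascending series can make a normally susceptible line look resistant. Run two schedules.

1. Pilot both starts, placing the higher one comfortably above typical responder thresholds.
2. Randomize knockdowns and matched controls to either 5, 10, 15, 20, 25 and 30 V, or 20, 25 and 30 V. Use each fly in only one arm.
3. Apply 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, until the first seizure. Monitor giant fiber responses with single pulses so that failed preparations are not counted as resistant.
4. Take the fraction seizing as your main outcome, and run Fisher's exact test between genotypes in each arm.
5. List first-seizure voltages for low-start responders separately, labeled as a selected subset. The other arm cannot resolve thresholds under 20 V.
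6. From the fractions, calculate D = (RNAi − control, low start) − (RNAi − control, high start). Its standard error is about √Σ[p(1−p)/n], summed over the four groups. With twenty flies each, expect a 95% interval of roughly ±40 percentage points, so only large interactions will show.

The key check is whether each genotype seizes equally often in both arms, as fixed thresholds require. Do not censor non-responders at 30 V until you know. Resistance on both schedules supports lower baseline susceptibility, while resistance only on the longer one suggests stimulation history. To separate that from time spent mounted, add a high-start group that first waits 15 minutes.

Support for this effect comes from limited work in one laboratory, and vesicle depletion is an untested explanation. If your arms demonstrably agree, one ladder will do. For highly sensitive lines, use 1 V steps from 1 V.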